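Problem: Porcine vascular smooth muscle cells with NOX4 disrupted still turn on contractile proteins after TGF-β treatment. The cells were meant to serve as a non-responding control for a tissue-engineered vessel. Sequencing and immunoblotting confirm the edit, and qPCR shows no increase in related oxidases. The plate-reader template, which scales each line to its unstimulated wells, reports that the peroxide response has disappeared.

Most people would first try a new guide RNA or pick another clone. That will not help if a second oxidase is doing the work. After NOX4 loss, unstimulated H₂O₂ can climb even though the stimulated increment vanishes. NOX1 may be responsible despite normal qPCR results, because its activity depends on partners such as p22phox, which can rise.

Turn off the template's scaling. Convert readings with a standard curve, divide H₂O₂ by milligrams of protein and by hours, and compare both lines with and without TGF-β. This is the deciding check, since a high plateau means the cells were never depleted.

If you find one, blot for p22phox, NOXO1, NOXA1 and RAC1, and list every detectable oxidase. Knock down NOX1, or another candidate, with siRNA, since a permanent double knockout may be hard to recover. Accept the explanation only if peroxide and contractile protein induction both decrease.

Other labs report varying outcomes, and NOX4 loss alone impairs the response in some cell types. Confirm the cause in your own cultures.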